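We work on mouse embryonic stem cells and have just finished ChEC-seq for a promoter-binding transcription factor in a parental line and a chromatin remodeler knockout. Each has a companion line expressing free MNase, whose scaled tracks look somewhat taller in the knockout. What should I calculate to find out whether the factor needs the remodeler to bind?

Those taller tracks suggest that the knockout changes your control's expression or cutting, so dividing by it could manufacture a loss. Within each library, calculate log2(U/T), where U is signal in the 500 bp upstream of the transcription start and T is signal in the 500 bp centered on that gene's transcription end. Compare genotypes across gene sets. Score free MNase identically but separately, expecting low, similar values. This is unproven in mouse cells, so first verify that the ends are accessible, unbound and not selectively altered, and confirm key findings by ChIP.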